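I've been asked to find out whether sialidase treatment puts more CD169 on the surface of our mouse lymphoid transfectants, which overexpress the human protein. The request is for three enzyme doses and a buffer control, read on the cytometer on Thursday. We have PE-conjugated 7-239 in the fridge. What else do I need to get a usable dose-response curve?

A quick curve from that vial could pass off better antibody binding as extra CD169. Sialic acids on these transfectants hold back 7-239, and stripping them makes the stain brighter. My bet is that they sit in the receptor's own ligand pocket and get in the antibody's way.

So I need clone 7D2, which moves only a little with digestion. I'll split every dose and the buffer control into two tubes, one per clone, so the antibodies can't interfere with each other. Both get 30 minutes at 4 °C. A third aliquot gets the lectin MAL-II, whose binding should drop if the enzyme is working.

For each clone, I'll subtract background and divide by the buffer value. Added receptor could account for a modest rise common to both, but it wouldn't explain 7-239 pulling far ahead. Even a small 7D2 increase might just be easier binding, so I'll call it an estimate.

I'm ordering 7D2 today and drawing the abundance curve from that.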